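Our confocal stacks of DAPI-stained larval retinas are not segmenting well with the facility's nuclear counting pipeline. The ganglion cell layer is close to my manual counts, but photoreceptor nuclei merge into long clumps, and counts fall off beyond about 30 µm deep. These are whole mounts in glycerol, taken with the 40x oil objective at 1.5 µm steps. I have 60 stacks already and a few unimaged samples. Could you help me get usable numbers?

Your existing stacks should give usable ganglion cell counts, but probably not automated photoreceptor counts. Those nuclei are too tightly packed for 1.5 µm steps, and the mismatch between oil and glycerol adds blur and signal loss with depth.

For the 60 stacks, count a consistent anatomical region within the top 25 to 30 µm and report densities. Normalise intensity by slice, then try Cellpose or StarDist in 2D on the photoreceptor layer, using planes far enough apart to avoid double counting. Validate against blinded manual counts in five or six stacks spanning your groups. If errors exceed about 10% or differ between groups, count fixed sample boxes by hand. Exclude regions you cannot resolve by eye.

For the remaining samples, use a glycerol or silicone objective with the correction collar adjusted. If you only have oil, step one sample gradually into 97% thiodiethanol to match the refractive index, checking for shrinkage. Use 0.4 to 0.5 µm steps, pixels of 0.15 to 0.2 µm, a 1 Airy unit pinhole and laser compensation with depth.

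Run one stack through the pipeline before imaging the rest, and analyse the old and new sets separately. If photoreceptors still merge, 10 µm cryosections are the dependable fallback.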